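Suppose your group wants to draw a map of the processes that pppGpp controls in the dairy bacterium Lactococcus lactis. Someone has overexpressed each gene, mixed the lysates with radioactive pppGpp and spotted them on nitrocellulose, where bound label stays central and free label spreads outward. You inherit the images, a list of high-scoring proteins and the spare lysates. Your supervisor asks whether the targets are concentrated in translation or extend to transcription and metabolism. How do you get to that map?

The signal in a lysate spot comes from every protein that captures the probe, including many whose usual ligand is GTP. Host proteins contribute background, and overexpressed GTP binders can stretch a plate's spread. A selective regulator may therefore miss the cutoff, and your map could lose a whole branch. Testing the listed proteins more carefully will not restore it.

So before you map anything, you need the whole library measured both with and without unlabeled GTP. At a shared site, GTP multiplies the probe's apparent Kd by 1 + [GTP]/Kd(GTP). Tight GTP binders should fade while selective proteins hold on.

Begin with three controls: empty vector, a GTPase and a known selective binder. At 100 µM GTP, you want the first two to fall and the last to remain distinct. That concentration is only a working value, so titrate if necessary.

Next, complete both passes before any repeats. Add 10 µL lysate to 10 µL of about 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂, with or without GTP. After 10 minutes at room temperature, spot about 2 µL.

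Your fraction bound is (inner signal − inner area × outer-ring signal per area)/total signal. Convert it to Z by subtracting the plate mean and dividing by the plate standard deviation, treating conditions separately and leaving out added controls.

Now take everything above 2.5 in either pass. Proteins that remain or appear with GTP are possibly selective. Those that disappear probably bind both nucleotides and can still belong on your map. Look at raw fractions, since a narrower distribution also raises Z, and confirm with purified-protein curves and competitors. Then assign functions.

The discovery benefit is established for just one protein, so compare your maps with and without the additions. Remember, too, that withstanding 100 µM GTP does not establish selectivity at a cell's millimolar levels.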